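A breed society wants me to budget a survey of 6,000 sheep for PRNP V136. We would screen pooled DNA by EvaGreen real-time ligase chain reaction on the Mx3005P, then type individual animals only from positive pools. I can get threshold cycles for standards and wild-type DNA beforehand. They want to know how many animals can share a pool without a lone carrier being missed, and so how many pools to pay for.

One heterozygote among N sheep gives a frequency of 1/(2N), so the budget rests on my detection limit. That limit depends on the read hold, which I must fix before costing anything. Holding at 75°C for 40 seconds rather than 30 raises wild-type background and makes the limit about three times higher. I'd need roughly three times as many pools, and the unchanged efficiency would give me no hint that the expense was avoidable.

I'll therefore calibrate with the shortest reliable hold, beginning at 30 seconds on this machine. The standards give me Ct = a + b × log10(frequency), and about 25 wild-type samples give me a mean Ct, m, and standard deviation, s. The detection limit is L = 10^((m − 3s − a)/b), making 1/(2L) the ceiling on pool size.

I'll choose N comfortably under that ceiling and run a known genomic mixture equivalent to one carrier in N. If it isn't consistently detected, I'll reduce N and repeat. If it is, I'll quote for 6,000/N pools, rounded up, with the hold time written into the survey protocol.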